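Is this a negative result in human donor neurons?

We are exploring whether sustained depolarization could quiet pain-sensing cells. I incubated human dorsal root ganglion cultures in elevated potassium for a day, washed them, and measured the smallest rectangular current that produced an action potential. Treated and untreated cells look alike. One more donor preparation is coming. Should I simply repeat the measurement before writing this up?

Best answer: Test gradual depolarization too. An instantaneous current jump can beat sodium channel inactivation, probably masking weakened firing.

Hold each neuron at −60 mV and deliver 1 s ramps, with peaks increasing by 100 pA to a 10 nA limit. Check that most controls respond. Also run your rectangles through fourfold rheobase and count action potentials.

Compare ramp rheobase, treating cells that answer only rectangles as censored at 10 nA, since excluding them shrinks the difference. Report their frequency too, although evidence that it changes in human neurons is thin.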